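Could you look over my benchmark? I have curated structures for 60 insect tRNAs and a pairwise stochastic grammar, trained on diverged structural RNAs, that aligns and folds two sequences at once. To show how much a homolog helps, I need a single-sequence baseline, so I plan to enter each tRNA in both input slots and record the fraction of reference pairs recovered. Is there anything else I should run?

Get your baseline from the parent single-sequence grammar, trained on the same structures as the pairwise one. A duplicated tRNA cannot stand in for it. Your model may have learned that conserved positions tend to pair, and in a duplicate even the anticodon loop is perfectly conserved. Expect about as many correct pairs but more false ones, which would exaggerate the homolog's advantage in precision.

Run each tRNA alone, with its copy, and with a homolog of about 55–80% identity, scoring only that tRNA each time. The fraction you planned to record is sensitivity, which cannot reveal surplus pairs. Add positive predictive value (PPV), meaning correct pairs divided by predicted pairs. Duplication could cost up to about ten points there.

Then divide sensitivity by PPV to get predicted pairs per reference pair. If duplication raises this number while sensitivity holds steady, your model is overcalling. If sensitivity plunges, look for a bug. Evidence for this bias is narrow, so keep the duplicate run as a labeled control that measures it in your model.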